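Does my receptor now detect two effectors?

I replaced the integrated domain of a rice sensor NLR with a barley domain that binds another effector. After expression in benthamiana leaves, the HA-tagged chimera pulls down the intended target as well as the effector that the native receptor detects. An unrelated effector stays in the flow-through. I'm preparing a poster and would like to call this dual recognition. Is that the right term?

Only use that term if both effectors activate it. The native effector can come down through the unchanged parts of an NLR without binding the replacement domain or triggering anything, and your unrelated effector cannot reveal this. Few receptors have been examined, so test yours. Remove the domain, join its flanks, and repeat with native, chimeric and deleted receptors together. Then score cell death with the helper, including effector-free and helper-free controls. If the old band survives deletion and only the intended target activates the chimera, your poster should report a switch.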